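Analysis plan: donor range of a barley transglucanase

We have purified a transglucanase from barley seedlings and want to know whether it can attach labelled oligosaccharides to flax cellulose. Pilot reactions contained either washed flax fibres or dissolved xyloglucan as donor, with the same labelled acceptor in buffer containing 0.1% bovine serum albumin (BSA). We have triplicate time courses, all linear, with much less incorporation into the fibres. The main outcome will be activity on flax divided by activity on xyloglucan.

Only one of these donors is a solid, and the mix contains little protein to occupy its surface. At 0.1% BSA, enzyme may stick to the flax and reach few chains, depressing the ratio even when rates are linear and replicates agree. The first three steps therefore take priority.

1. We will assay both donors at 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, holding the fibre loading at about 20 µl of mix per 20 mg. A gain on flax alone will indicate a surface effect, while a gain on both will suggest general stabilisation.

2. At each concentration, we will leave enzyme on flax overnight in a humid chamber without acceptor, elute in buffer for about six hours, and assay the eluate on xyloglucan. Recovery is eluted activity divided by that of identically handled enzyme without flax. Recovery that increases with BSA will support adsorption.

3. We will calculate the main outcome at the lowest BSA concentration giving near-maximal activity on flax, and state that concentration. Around 3% is a reasonable expectation, but this guidance rests on one enzyme and an unproven mechanism, so our curve will decide. We will infer no preference from a ratio that still varies with BSA.

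4. We will titrate and report both untreated flax and flax pretreated with 6 M NaOH and washed, since accessibility can alter activity roughly tenfold. We will also record fibre purity, because hemicellulose coatings can lower the signal by half or more.

5. We will fix and report temperature, as its optimum may differ between donors. Any proposed activator will be tested in high BSA, because added protein could simply block the surface.

The final ratio will describe these assay conditions. It will not establish intrinsic specificity or activity in barley cell walls.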